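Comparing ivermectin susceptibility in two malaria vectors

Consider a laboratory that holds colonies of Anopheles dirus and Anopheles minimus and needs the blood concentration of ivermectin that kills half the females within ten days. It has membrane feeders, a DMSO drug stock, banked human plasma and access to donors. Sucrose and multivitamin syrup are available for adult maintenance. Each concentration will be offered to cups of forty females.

A quick assay using banked plasma and continuously supplemented adults would probably overestimate the An. dirus LC50 and underestimate that of An. minimus. Plasma is less lethal than equally dosed whole blood to the former and more lethal to the latter. The cause is unknown, and untreated controls do not expose it. Extended vitamin feeding can also raise the An. dirus LC50 by more than half. Proceed as follows.

1. Restrict vitamins to the 48 hours following emergence, using 5% syrup with 5% sucrose. Thereafter use 10% sucrose, changing cotton daily. This appears to lower background mortality with only a small LC50 shift. At first, rear part of the cohort on sucrose alone.
2. Make meals from fresh whole blood. Both species feed poorly on blood that has been frozen. Where storage is unavoidable, freeze plasma at collection and later add fresh, compatible red cells to a hematocrit of about 0.45. For drug-containing plasma, meal concentration equals plasma concentration × (1 − hematocrit). Validate such meals against fresh blood in each species at matched, partly lethal concentrations.
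3. Dilute the stock in AB-positive plasma in amber glass, and add one part to 99 parts blood. Saline dilutions in plastic can lose much of the drug.
4. Pilot a concentration range spanning each species' response, including drug-free controls.
5. Allow only water for 16–20 hours, and feed females aged 5–7 days. Keep those that engorge on 10% sucrose and record deaths for ten days.
6. Fit mortality = b + (1 − b) × C^h / (LC50^h + C^h), where C is meal concentration, b is estimated baseline mortality and h is the slope.
7. Confirm against the sucrose-only group that early vitamins keep b low and leave the LC50 largely unchanged.

This guidance rests on spiked meals, one drug, one syrup and a single colony of each species, and the survival gain remains tentative. Repeat the meal and diet checks whenever the compound, syrup or species changes.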